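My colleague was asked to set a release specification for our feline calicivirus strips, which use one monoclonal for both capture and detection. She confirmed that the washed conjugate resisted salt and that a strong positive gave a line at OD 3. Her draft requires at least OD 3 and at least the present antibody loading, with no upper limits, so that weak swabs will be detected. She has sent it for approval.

The draft needs upper limits too. Extra antibody per particle or extra gold can weaken lines, apparently by covering capture epitopes, despite washing and the capsid's repeated sites. Labs see different trends: some strips do best around OD 0.5, while others improve until background appears at 4–6.

She should check ours by testing 0.5, 1, 1.5 and 2 times the minimum stabilizing loading, each across OD 0.5–8 at one volume, with duplicate weak swab extracts and blanks. Both specification windows should surround the strongest stable condition with clean blanks.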